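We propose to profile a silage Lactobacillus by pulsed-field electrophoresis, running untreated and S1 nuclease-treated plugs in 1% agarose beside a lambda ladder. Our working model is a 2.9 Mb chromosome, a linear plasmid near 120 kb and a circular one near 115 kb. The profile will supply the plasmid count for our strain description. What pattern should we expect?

You would be counting two things by a property in which they barely differ. Such pairs tend to register as one. Tobacco relatives given an incomplete beet pigment pathway make an isomer of the expected pigment, probably through a host enzyme, and mass cannot tell the two apart.

Your gel has that weakness with length. The linear plasmid will enter both lanes, while the circle may remain in the untreated well and join it after S1. Even if your model is right, expect what may look like one unchanged band, tempting you to drop the circle.

Please treat that pattern as a minimum count. Add a Southern blot of both lanes, wells included, with a specific probe for each replicon. A trapped circle should light up the well before S1 and the band afterwards. Signal in both bands would not prove linearity, since some circles migrate untreated. For that, choose an enzyme with one site well away from the proposed ends, and expect two shorter fragments from a linear plasmid but one full-length fragment from a circle.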